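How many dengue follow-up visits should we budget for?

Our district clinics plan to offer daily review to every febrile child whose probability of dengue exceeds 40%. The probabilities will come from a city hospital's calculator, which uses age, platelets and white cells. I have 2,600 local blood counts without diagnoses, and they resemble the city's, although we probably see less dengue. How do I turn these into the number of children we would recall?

First measure your dengue prevalence, because it changes who crosses 40%. Inferring it from scores by expectation-maximisation can mistake clinic differences for disease, while averaging scores leans towards the city's rate.

Get confirmatory tests on consecutive eligible children, regardless of score. About 400 give ±5 percentage points. Multiply each child's predicted odds by the local odds of dengue divided by the training odds, then convert back to probabilities. Check calibration against the confirmed results, and count the children above 40%. Repeat at both confidence limits for prevalence to get a budget range.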